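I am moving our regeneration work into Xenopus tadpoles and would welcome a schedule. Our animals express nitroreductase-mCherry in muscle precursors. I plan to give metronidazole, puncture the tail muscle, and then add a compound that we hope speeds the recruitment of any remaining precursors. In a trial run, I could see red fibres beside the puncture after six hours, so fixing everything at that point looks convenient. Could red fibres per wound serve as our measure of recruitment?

Keep the tadpoles alive for longer, because a six-hour count could measure fibre damage. In zebrafish larvae, wounding after ablation can briefly redden existing fibres, probably as they absorb mCherry spilled by killed precursors. No fusion is needed, so a compound that merely kept fibres leaky might look beneficial. The mechanism is unproven, and you will need to test the pattern in Xenopus.

1. Prepare metronidazole and vehicle animals, with and without compound, and follow both punctured and intact muscle.
2. Collect stacks after ablation but before puncture, at six hours, and daily for about three days, without changing settings.
3. Set aside fibres that were red at baseline.
4. Set aside fibres that light up within hours, only at ablated wounds, and later dim. Report both excluded counts.
5. Compare the compound groups using only fibres that acquire persistent colour. This starts at about one to two days in zebrafish, but let your vehicle tadpoles define the timing.

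Resolve ambiguous labelling with frames every ten minutes. Real recruitment shows a distinct mononucleate cell joining a fibre and filling it with colour.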